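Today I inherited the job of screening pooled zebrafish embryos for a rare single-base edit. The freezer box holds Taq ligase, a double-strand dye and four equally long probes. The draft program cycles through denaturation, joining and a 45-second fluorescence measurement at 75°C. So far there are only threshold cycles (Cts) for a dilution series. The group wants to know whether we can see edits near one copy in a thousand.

Unedited DNA also gives a signal in ligase chain reaction, and the timing and scatter of that signal set the lowest frequency I can see. So where could false product form? The ligase is still working during the measurement, and it apparently catches briefly paired probes even 5–10°C above their predicted melting points. Ten seconds too many can cost about threefold in sensitivity. A tidy dilution series would not warn me.

My priority is therefore to shrink those 45 seconds. I'll try 30, then 15, and see how short a measurement this machine can make reliably. Joining will start at about 6 seconds at 54°C.

I also need to reorder one probe per strand, shortened to melt at 65–67°C beside a partner at 69–70°C. The full product must melt at least 10°C above them. A melt curve will show the warmest reading temperature that preserves it, and I'll test a degree either side, since reading too cool can add scatter.

For uniform input, I'll amplify the locus to plateau, add exonuclease I and phosphatase, inactivate them by heating and dilute 100- to 400-fold. I'll keep the ligation mix cold during setup.

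Each candidate program gets its own standards and about 25 unedited samples. The standards give Ct = a + b × log10(frequency), and the unedited Cts give mean m and standard deviation s. I'll compute 10^((m − k × s − a)/b) with k = 3 for detection and k = 10 for quantification, take the program with the lowest values, and see whether detection reaches 0.1%.

Finally, known genomic blends should give a slope near one and an intercept near zero for estimated versus true log frequency. The explanation is unproven and my gain may differ, so any later timing change means measuring both limits again. New chemistry can wait.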